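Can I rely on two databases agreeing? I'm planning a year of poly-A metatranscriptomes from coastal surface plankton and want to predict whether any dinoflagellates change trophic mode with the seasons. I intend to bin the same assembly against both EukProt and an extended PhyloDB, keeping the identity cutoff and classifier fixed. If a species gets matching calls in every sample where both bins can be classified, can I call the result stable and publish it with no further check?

**Best answer:** Yes, that establishes stability across those two databases. It is worth doing, because some coastal dinoflagellates get a seasonal switch with one and none with the other.

You still need another check, since matching calls can both be wrong. Compare each bin's calls with known biology and its summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Those sums share the database's assignments, so they can expose conflicts but cannot choose between references. Publish a switch as a prediction only when both databases show it and the pathways fit. Otherwise, write "unresolved".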